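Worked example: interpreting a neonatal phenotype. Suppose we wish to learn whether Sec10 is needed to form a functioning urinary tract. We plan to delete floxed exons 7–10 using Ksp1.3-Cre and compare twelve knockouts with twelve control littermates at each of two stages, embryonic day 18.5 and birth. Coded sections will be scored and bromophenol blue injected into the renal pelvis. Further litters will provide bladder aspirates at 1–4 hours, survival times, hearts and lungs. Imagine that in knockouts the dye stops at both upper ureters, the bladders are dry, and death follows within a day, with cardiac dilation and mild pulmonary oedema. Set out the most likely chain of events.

The first reagent to consider is Cre itself, since deletion in the heart or lungs could injure them directly. Ksp1.3-Cre, however, acts in renal tubular and developing genitourinary epithelia, including the ureteric lining. A primary cardiopulmonary defect would require substantial recombination outside that range and would still leave the blocked ureters unexplained. It is an unlikely alternative when anuria can account for the chest findings.

The injection adds pressure and fluid as well as colour. Too little pressure could mimic a block, while too much could rupture the pelvis, but neither should repeatedly stop dye at the same level on both sides only in knockouts. Bromophenol blue is small and soluble and should not form a plug. Likewise, handling can make a pup void before aspiration, but controls are handled too, and dry bladders in separate, uninjected litters support the dye result independently.

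Collection and fixation can also alter chamber size and lung fluid, especially in pups found dead. This matters most for the mild oedema, because newborn lungs are still clearing fetal liquid. Freshly collected, identically fixed tissue from littermates of the same age addresses it, and it has no bearing on the obstruction.

The most likely chain begins with loss of Sec10 impairing exocyst-dependent membrane delivery in the ureteric epithelium. The lining develops abnormally, and both upper ureters become obstructed near the ureteropelvic junction before birth, causing hydronephrosis and anuria. The placenta manages fluid and solutes until delivery, after which water, potassium, acid and nitrogenous waste accumulate. Volume overload and metabolic disturbance then produce cardiac dilation, pulmonary oedema and death. Sec10 is therefore needed to form a patent, functioning urinary tract, with heart failure most plausibly secondary. The sections should show what closes the lumen, while the precise terminal event remains an inference.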